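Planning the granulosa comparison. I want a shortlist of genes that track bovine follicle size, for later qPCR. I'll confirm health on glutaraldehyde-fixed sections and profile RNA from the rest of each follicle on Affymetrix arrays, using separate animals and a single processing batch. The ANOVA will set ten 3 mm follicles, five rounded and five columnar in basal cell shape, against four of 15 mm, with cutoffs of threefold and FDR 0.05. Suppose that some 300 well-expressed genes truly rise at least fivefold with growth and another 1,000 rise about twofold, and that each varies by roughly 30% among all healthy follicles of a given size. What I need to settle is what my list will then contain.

I'll put the signal and noise on the same scale first. A 30% variation is a standard deviation of roughly 0.42 in log2 units. With ten follicles against four, the standard error of the difference is 0.42 times the square root of (1/10 + 1/4), or about 0.25. The threefold cutoff sits at 1.58, a fivefold rise at 2.32 and a twofold rise at 1.0.

A fivefold gene is therefore about three standard errors above the cutoff and should almost always pass. A twofold gene is about 2.3 below it, so roughly 1% will cross by chance. An observed threefold change gives a t value near six on twelve degrees of freedom, comfortably significant with so many real changes present. The fold cutoff does the selecting, and unchanged genes will almost never reach it.

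I do wonder about pooling rounded and columnar follicles, since distinct profiles could inflate the small group's variance. But the 30% covers all healthy follicles of a given size, so any subtype difference is already counted. Even at 50% variation, a fivefold change would give a t value near six. Pooling doesn't threaten these genes.

Arrays can also compress ratios, through background at the bottom and saturation at the top. A fivefold gene would have to lose about a third of its log ratio to land on the cutoff. Well-expressed genes should mostly escape that, although I could lose a few borderline or extremely bright ones. Compression would also reduce the twofold leakage.

I expect a list of roughly 300 rising genes, containing nearly all of the fivefold set and perhaps ten of the twofold set with overestimated changes, plus any genes that fall strongly with growth. Almost all the twofold genes will be absent despite many being statistically significant. That suits a qPCR shortlist, so the plan can go ahead as it stands.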